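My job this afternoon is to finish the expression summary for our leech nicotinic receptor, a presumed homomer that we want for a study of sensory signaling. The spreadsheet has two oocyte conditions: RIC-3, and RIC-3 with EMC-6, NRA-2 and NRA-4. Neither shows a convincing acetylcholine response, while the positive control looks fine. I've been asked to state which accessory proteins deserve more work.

Writing "none of them helps" would turn one failed mixture into three verdicts. Individually useful helpers can extinguish a current when coinjected, so I'll mark all three as unresolved. I need each added separately to receptor plus RIC-3, with even the two NRA proteins apart, and recorded against that baseline on day three. A combination earns its place only by exceeding the strongest single addition. The precedent is sparse and comes from nematodes, so I'll want any rescue repeated in new oocytes before recommending it.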